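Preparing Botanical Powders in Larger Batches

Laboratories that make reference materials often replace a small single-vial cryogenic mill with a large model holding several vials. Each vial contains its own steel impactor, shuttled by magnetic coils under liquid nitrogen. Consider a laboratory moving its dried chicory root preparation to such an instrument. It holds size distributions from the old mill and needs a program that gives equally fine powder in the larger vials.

Larger loads tempt the operator to select top speed and lengthen the run. The larger instrument still relies on a magnetic drive, however, and with such drives the smallest particles can occur partway up the speed range. Overshooting can roughly double the diameter, a penalty that prolonged grinding may never remove. One unproven explanation is that early field reversal softens each blow.

Rate is therefore established first. Published settings offer little assurance across vials and loads, so the comparison is made in the new mill at its working fill. Separate batches are ground at 8, 10, 12 and 15 per second, where available, using 5 minutes of precooling and four 3-minute cycles with 1-minute rests. Laser diffraction supplies the volume fraction vᵢ at each diameter dᵢ, and the preferred rate minimizes D[3,2] = 1/Σ(vᵢ/dᵢ) without inflating the 90th-percentile diameter.

Duration comes second. Cycles are varied from 1 to 5 minutes, and the shortest that reaches the plateau is retained. Independent batches at the selected and adjacent rates verify the choice. These settings do not extend to ball or rotor mills.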